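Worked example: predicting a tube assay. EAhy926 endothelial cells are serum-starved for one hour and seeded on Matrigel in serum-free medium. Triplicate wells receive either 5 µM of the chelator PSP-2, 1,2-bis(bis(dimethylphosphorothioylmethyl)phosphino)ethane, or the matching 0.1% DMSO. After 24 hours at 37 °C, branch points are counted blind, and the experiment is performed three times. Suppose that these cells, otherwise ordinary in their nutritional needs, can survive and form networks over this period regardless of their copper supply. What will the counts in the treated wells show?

A branch point is counted only after cells survive starvation, attach to Matrigel, migrate and join into cords that last until 24 hours. Starvation, matrix and DMSO are common to both groups, so any difference must come from PSP-2 acting on one of those steps.

The compound enters cells and binds Cu(I) very tightly. At 5 µM in serum-free medium it should exceed the available copper, even if some remains in the gel or is oxidised. By the stated assumption, however, neither survival nor network formation needs that copper, so sequestering it does not alter the count.

The main remaining risk is removal of another essential metal. The cells still need zinc and iron, and without serum there is little reserve, so a few micromolar of a broad chelator such as TPEN could kill them and collapse the network. PSP-2, though, binds through soft phosphine and phosphine sulfide donors, which strongly favour Cu(I) and have negligible affinity for zinc, iron or manganese under these conditions. Those metals should stay with their usual ligands. The calcium and magnesium needed for adhesion are poorer partners still, and are present in a hundredfold or greater excess. Toxicity unrelated to chelation is conceivable, but nothing here suggests it at this dose, and the tightly bound Cu(I) is unlikely to undergo damaging redox cycling.

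The treated wells should therefore form normal networks, with branch-point counts about the same as the DMSO controls, near 100% within experimental scatter.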